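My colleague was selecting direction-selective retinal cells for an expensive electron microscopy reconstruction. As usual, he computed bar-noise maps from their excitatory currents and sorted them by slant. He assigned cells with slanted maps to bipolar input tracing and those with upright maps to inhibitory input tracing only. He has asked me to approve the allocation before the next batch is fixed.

The allocation dismisses excitation too early. Equally fast inputs can create nearly as much tuning through unequal field sizes, orientations or surrounds, which pooled currents conceal.

Before fixation, image glutamate at individual terminals under bars of several orientations. Measure each terminal's spatial profile and time course, and test for gradients along the preferred axis. Trace bipolar inputs wherever equalizing a property weakens the tuning of their fitted sum. Because the case for these mechanisms is computational, verify that sum against fresh motion trials. Keep inhibition as a candidate in both groups.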